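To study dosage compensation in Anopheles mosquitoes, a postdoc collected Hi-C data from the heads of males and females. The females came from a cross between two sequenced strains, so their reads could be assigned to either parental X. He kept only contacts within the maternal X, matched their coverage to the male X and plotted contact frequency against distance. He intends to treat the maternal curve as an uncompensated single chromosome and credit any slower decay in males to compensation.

That baseline is unreliable because mosquito homologs pair somatically. Filtering reads leaves the maternal X in the shape it had beside its partner. A physically lone fibre is probably more flexible and makes relatively more distant contacts, so slower decay could arise without compensation. He should simulate the X with homologs tethered, then rerun it with them apart and free to refold, holding chromatin states fixed. The difference in log-log slopes estimates pairing's contribution. This prediction comes from one fly model, so he should also check whether inactive chromatin shares the male shift.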